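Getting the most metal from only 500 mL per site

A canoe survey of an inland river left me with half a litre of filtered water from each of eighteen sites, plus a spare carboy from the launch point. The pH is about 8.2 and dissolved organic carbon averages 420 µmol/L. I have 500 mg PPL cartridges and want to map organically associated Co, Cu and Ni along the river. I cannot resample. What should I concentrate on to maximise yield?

Take each filtrate down to a measured pH of 2 with trace-metal-grade HCl before it touches the cartridge. Condition with methanol and then 0.01 M HCl, load slowly, and use the same dilute acid for the rinse.

It is tempting to stay at pH 8.2 to protect the complexes. Unfortunately, most ligands are ionised at that pH, so the complexes you protect largely end up in the waste bottle. Acid does release some metal, but it also makes about four times as much organic matter stick.

Multiply that carbon gain by the change in metal per carbon to predict your yield. Copper loses about half per unit carbon and still comes out twofold ahead. Cobalt loses almost nothing and comes out fourfold ahead. Nickel roughly doubles. The copper and nickel gains would disappear halfway down an estuary, but your sites are all fresh.

These factors are not established for every river, so use the carboy for replicates at each pH first, subtracting blanks. Label your map as metal extractable by PPL at pH 2, since higher yield does not show that the original complexes stayed intact.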